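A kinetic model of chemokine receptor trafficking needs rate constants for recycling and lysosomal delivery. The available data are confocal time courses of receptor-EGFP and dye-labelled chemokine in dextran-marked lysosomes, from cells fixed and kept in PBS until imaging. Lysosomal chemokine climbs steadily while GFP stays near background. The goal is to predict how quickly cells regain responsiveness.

Before fitting, permeabilize parallel fixed samples (0.25 mg/mL saponin, neutral PBS, 20 minutes, room temperature) and compare lysosomal GFP with untreated samples at identical settings.

To see why, write background-subtracted signal as S = kNf, where k is brightness, N counts intact tags, and f ≈ 1/(1 + 10^(6 − pH)). At pH 5, f ≈ 0.09; at 7.4, f ≈ 0.96. Wrongly assuming neutrality therefore undercounts tags roughly tenfold, inflating fitted recycling. Fixation and PBS storage can leave GFP masked, although acidity's role is unproven. If saponin raises S, fit the permeabilized data.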